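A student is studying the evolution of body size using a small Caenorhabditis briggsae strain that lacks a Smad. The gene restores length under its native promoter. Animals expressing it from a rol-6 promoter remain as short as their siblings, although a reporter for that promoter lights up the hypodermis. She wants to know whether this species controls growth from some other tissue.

**1. Do her observations exclude the hypodermis?**

They do not. The reporter shows where the promoter is active, without showing that it suits a Smad. In C. elegans, the collagen promoters rol-6 and dpy-7 can work in hypodermal cells and still produce no Smad rescue. Their cycling with the molts is a possible but untested explanation.

**2. Which driver should she try next?**

She should try elt-3, anticipating only part of the native promoter's effect. Findings are mixed even within C. elegans, so she must confirm its expression in C. briggsae and compare both drivers using the same cassette and allele.

**3. How could her unsuccessful construct still reveal a contribution?**

She should express the Smad in pharyngeal muscle and marginal cells, making several lines with the rol-6 construct and several without it. Once all animals are laying, she calculates each line's percentage gain as 100 × (transgenic mean / sibling mean − 1). Greater gains with rol-6 included would suggest a hypodermal contribution that the single construct missed.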